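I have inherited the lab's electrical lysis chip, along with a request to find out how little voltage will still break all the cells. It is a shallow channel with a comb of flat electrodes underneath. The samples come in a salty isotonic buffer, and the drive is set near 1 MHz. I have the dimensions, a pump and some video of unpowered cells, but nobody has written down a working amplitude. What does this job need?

Most people would stop the pump and watch a few cells while raising the voltage. But where would those cells go? In this buffer, negative dielectrophoresis drives them away from the strong field at the edges and onto the electrode centres. I could watch them survive until the chip overheated. Flow forces them past edge after edge, so what I need is a curve of voltage against speed.

I'll begin at 1–2 mm/s, setting the pump to speed × width × height. Once intact cells are leaving steadily, I'll apply my top voltage and record the entrance and exit. Cells near walls lag, so I must wait several times length/speed before judging. A pass means continued arrivals, no departures and no pile-up inside. Cells should reappear when I cut the power.

After cooling, I'll try a volt lower, continuing until some get through, and then change speed. I'll monitor outlet temperature and throw out anything nearing 50 °C. Video could miss rare survivors, so my final settings also need an effluent count.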